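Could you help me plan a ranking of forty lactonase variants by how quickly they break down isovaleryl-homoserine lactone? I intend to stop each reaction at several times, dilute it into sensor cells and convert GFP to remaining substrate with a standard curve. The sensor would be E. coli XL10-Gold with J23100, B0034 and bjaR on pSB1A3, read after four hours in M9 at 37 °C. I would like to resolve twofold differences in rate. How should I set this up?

Your rates depend on the standard curve, and this sensor spans only three- to fourfold because abundant BjaR activates the reporter without inducer. Before screening, replace bjaR's B0034 ribosome-binding site with the weak B0033, keeping its ATG start and the reporter unchanged. Background falls about tenfold while induced GFP rises about fourfold. The half-maximal inducer concentration also rises about fourfold, so if you must follow substrate down to traces, add the BjaR substitution S107R to recover sensitivity. Calibrate the rebuilt sensor, dilute samples into its responsive range and fit your rates from those readings.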